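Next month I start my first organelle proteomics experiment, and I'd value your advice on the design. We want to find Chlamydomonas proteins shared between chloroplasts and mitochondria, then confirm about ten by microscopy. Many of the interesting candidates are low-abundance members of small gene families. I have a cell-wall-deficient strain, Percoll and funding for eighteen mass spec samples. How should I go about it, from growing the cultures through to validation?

I'd spend the eighteen samples on six independent cultures, each giving whole cells, chloroplasts and mitochondria. Your main challenge is distinguishing dual targeting from cross-contamination, so measure enrichment rather than overlapping two protein lists. If pilot purity is poor, use four cultures with crude and purified fractions of both organelles, plus two whole-cell references, since true residents should persist through purification.

Grow 1–2 liters per replicate in TAP at about 23°C on a 12:12 light cycle. Harvest at around 2–4 million cells per ml early in the light period, when starch is low. Minimal medium with CO2 is better if photosynthetic physiology matters most.

Practice the isolation twice first. Split each culture and work cold. For chloroplasts, break cells gently through a 27-gauge needle or nebulizer in buffered 0.3 M sorbitol, pellet at about 750 g and collect the 45/65% Percoll interface. For mitochondria, use brief glass-bead disruption, clear the chloroplast debris, pellet at about 12,000 g and purify on roughly 20% Percoll. Wash thoroughly, then blot for COX2B, RbcL and a thylakoid marker such as PsbA. Thylakoid fragments in the mitochondria are the usual problem.

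Ask your facility for label-free DIA with randomized run order, supplying about 20–50 micrograms each. TMT 18-plex with offline fractionation can go deeper, but compresses ratios. Search a current proteome including organelle-encoded proteins, and require two unique peptides to distinguish paralogs. Shortlist proteins that consistently exceed the contamination level set by known single-organelle markers in both fractions. Use PredAlgo only as support, and follow up borderline candidates by targeted PRM.

For validation, fuse Venus or mNeonGreen to the C terminus, preserving the native N terminus and possible alternative starts. Use UVM4 or UVM11 for better expression, screen dozens of transformants and image three lines per gene with a mitochondrial marker, chlorophyll and untransformed controls. Blot to exclude free fluorophore, and use HA immunofluorescence for dim candidates. Start the control constructs now, because validation will take longest.

If a well-supported candidate appears in only one organelle, try a strong promoter before rejecting it, though overexpression can cause mistargeting. If a more abundant paralog occupies the other organelle, consider also imaging the native-promoter fusion in that paralog's knockout alongside its parent strain, at matched settings. A weakly expressed protein's second location can be undetectable while the paralog is present, though this may not apply in Chlamydomonas. Report which conditions revealed each location.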